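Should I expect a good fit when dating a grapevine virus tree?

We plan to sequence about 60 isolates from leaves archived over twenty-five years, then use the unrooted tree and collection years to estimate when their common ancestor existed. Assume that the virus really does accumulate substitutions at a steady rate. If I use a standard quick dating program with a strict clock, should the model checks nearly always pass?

Most people would first try TreeTime, or rtt followed by node.dating, and those can fail even with a steady rate. On simulated strict-clock trees from constant-size populations, expect roughly 20-40% failures when they choose the root, because they misplace it. Given the correct root, they pass about as often as other tools.

Your virus may give different odds, so check directly. Let BactDating, treedater or LSD find the root and date the tree, since they fail about 5% or less under those conditions. Run posterior predictive and residual checks before doubting the clock.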